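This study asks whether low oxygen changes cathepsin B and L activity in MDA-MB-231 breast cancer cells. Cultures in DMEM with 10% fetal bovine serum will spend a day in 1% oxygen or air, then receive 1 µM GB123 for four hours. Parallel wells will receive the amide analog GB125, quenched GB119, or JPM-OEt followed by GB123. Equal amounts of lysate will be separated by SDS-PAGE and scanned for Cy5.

Gel acceptance will not require an empty GB125 lane. Serum albumin can retain non-quenched Cy5 probes through denaturing electrophoresis without any warhead reaction. We therefore anticipate strong fluorescence at about 66 kDa in GB123 and GB125 samples, but little in GB119 samples. This band will be excluded, since lane totals would count albumin as protease activity. We will individually integrate bands at 24–35 kDa that JPM-OEt suppresses and GB125 does not label. Because the albumin contribution has no established size, it will be measured on each gel.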